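Spinning permeabilized cells is meant to separate proteins free in the cytosol from those inside the endoplasmic reticulum. At moderate speed, though, little carrier vesicles remain in the liquid, and their contents are scored as escaped. Reticulum markers give no warning, being largely absent from vesicles. A control for one contaminant leaves other co-collected material free to inflate the result.

**Exercise**

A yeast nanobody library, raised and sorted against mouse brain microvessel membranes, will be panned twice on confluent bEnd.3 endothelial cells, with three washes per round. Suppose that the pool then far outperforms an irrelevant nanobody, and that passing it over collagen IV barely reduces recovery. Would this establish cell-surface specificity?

**Solution**

The well is harvested as a unit, so anything retained near the cells raises their apparent yield. Yeast on secreted extracellular matrix are the unnoticed vesicles. Collagen resembles the reassuring marker, since it lacks most matrix antigens, and the irrelevant nanobody reports only background sticking. Specificity remains unproven: microvessel membranes can carry matrix, and most of this pool might recognize it.

Run the selection with decellularized bEnd.3 matrix as a subtraction surface from the very first round. Each time, rock the yeast on it for two hours at 4°C and pan only the unbound portion on cells. Calculate yeast recovered over yeast applied for each substrate. A cell-to-matrix ratio below one means that matrix binding dominates, so continue until it is well above one.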